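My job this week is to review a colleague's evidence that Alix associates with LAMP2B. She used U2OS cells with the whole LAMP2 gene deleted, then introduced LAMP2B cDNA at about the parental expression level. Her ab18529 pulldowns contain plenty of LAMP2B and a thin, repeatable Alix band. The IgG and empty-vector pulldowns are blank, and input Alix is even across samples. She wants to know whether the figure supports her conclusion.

A rushed review would wrongly dismiss that thin band as belonging to LAMP2A. That concern applies when cells make LAMP2A, because ab18529 can precipitate it with Alix and CD63 attached. These cells have lost the entire gene, and the cDNA restores only LAMP2B, so there is no LAMP2A to capture.

The standard reading holds. Her empty-vector control shows that Alix recovery needs LAMP2B, and the even inputs exclude a difference in Alix abundance. I will approve the statement that Alix co-precipitates with LAMP2B in these cells, whether directly or through another protein.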